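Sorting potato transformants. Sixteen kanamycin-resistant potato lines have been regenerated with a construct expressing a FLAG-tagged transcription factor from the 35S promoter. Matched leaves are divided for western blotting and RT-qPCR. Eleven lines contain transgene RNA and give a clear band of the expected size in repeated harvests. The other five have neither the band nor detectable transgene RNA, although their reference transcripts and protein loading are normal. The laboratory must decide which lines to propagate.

An empty lane should be read together with the RNA result. A leaf screen becomes doubtful when transcript is plentiful but protein is missing, because some regulatory proteins are degraded in leaves while accumulating where their native genes are most active. One would then screen that tissue and treat living leaf cells with MG132 to look for proteasomal turnover.

In these potatoes, the five blank lines lack the transcript too. Their transgenes are probably silenced, incomplete or absent, and blocking the proteasome cannot preserve a protein that is not being made. Moreover, every line with RNA gives a reproducible band, which shows that this particular factor accumulates in leaves.

The ordinary leaf screen therefore stands. Set aside the five nonexpressing lines. For the remaining eleven, measure bands within the linear range of detection, divide each by its lane's total protein signal, and propagate several independent lines covering the desired range. As with any tagged construct, confirm activity separately, for example against untagged lines, before drawing conclusions about the gene's function.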